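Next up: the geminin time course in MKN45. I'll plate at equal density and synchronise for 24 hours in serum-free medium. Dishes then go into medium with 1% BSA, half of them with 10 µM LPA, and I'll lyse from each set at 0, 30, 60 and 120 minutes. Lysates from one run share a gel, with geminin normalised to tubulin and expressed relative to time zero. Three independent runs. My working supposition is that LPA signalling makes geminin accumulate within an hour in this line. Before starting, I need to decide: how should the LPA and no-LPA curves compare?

Let's put the amounts on the board. Our 1% BSA is about 150 µM, against 10 µM LPA, so most of the LPA will be bound. But binding is reversible, albumin is its normal carrier, and LPA receptors respond at roughly nanomolar to submicromolar concentrations. This is an ordinary, effective way to deliver it. Could it run out? A 3 ml dish holds 30 nmol. If we allow a million cells to degrade roughly 0.01–0.1 nmol per minute, we lose about 1–12 nmol over two hours, leaving plenty.

Next, could BSA or the medium change itself raise geminin? Both sets receive them, so any such effect appears in the no-LPA curve and won't be credited to LPA. To hide our response, the carrier would have to drive the pathway nearly to its ceiling. Ordinary BSA can bring some lipid with it, but probably far less LPA than we add, and using one fatty-acid-free lot throughout makes that concern small.

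Now let's compare the clocks. Starved cells generally need many hours to move from G1 into S phase, when geminin normally builds up. Our window is only two hours, so cell-cycle drift should contribute little to the control, even if starvation leaves some MKN45 cells cycling. Receptor signalling takes minutes, and increased translation or slower degradation can raise a short-lived protein within an hour, as we are supposing. Tubulin should barely change over that time.

So both curves start at 1. We expect the LPA curve to be clearly above the control by 60 minutes, perhaps separating at 30, and probably still elevated at 120, although our supposition doesn't fix the size or duration of the rise. The no-LPA curve should stay near 1 or drift slightly. The gap between them at each time is the LPA effect, and the design can go ahead as planned.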